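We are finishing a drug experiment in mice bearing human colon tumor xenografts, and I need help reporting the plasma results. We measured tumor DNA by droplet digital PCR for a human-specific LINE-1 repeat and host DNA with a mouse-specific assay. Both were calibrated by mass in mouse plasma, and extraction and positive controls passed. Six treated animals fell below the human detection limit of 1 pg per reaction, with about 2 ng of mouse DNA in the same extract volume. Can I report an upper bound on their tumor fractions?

Yes, you can calculate the bound directly from your detection limit.

Such a bound is unsafe when the assay follows a single driver mutation in a patient. Plasma can lack detectable signal at that locus while carrying plenty of tumor DNA, and one then examines genome-wide estimates against a floor measured from healthy and low-burden samples. Your target, however, is a human repeat spread across the chromosomes. Every graft cell carries many copies, whichever clone survives treatment, so the assay already samples the tumor genome broadly. You do not need sequencing to look for a hidden fraction.

1. Confirm that the six wells meet your usual droplet count requirement and that the threshold matches the one used for the standards.
2. Check the water blanks and tumor-free mouse plasma as usual. Human repeat assays readily pick up DNA from handling, so the background should match that seen during calibration.
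3. Express the human limit and each animal's mouse DNA as masses in the same volume of extract, correcting for any dilution. Use the mass calibration, because the two targets differ in copies per genome.
4. Calculate the upper bound as L/(L + M), where L is the human detection limit and M is the mouse DNA mass. With 1 pg and 2,000 pg, it is about 0.05%. Do not double it, since you are measuring tumor DNA mass and no heterozygous allele is involved.
5. For positive animals, substitute the measured human mass for L. Also give human DNA per milliliter of plasma, because treatment or blood handling can alter host DNA and shift the fraction.
6. Report the six as below detection, each with its own bound, and treat them as censored values when comparing groups.

The bound describes circulating DNA at the time of collection, so present it alongside your tumor size measurements.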